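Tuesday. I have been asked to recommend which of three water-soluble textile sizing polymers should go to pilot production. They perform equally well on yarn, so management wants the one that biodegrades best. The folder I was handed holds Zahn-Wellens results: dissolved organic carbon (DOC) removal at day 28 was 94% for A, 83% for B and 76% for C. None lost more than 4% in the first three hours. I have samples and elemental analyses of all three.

Picking A straight from these numbers could reward the polymer whose fragments stick best to sludge. The three-hour samples say nothing about pieces released later, and DOC counts their sorption as degradation. The ranking could reverse. I need oxygen uptake and DOC from the same bottles.

1. I will aerate fresh sludge overnight and wash it. The working range is 100–500 mg/L solids, at 2.5–4 mg per mg test carbon, so I will use 100 mg/L with 35 mg/L carbon.
2. I will prepare replicate sealed bottles with pressure sensors and sodium hydroxide CO₂ traps, including blanks, reference controls and toxicity controls.
3. The headspace must cover each dose's full oxygen demand plus about 1–1.3 mg O₂ per mg solids, which I will confirm from the blanks.
4. I will incubate for 28 days in darkness at a constant 23 °C, measuring initial and final DOC.
5. Oxygen consumed in grams is 32ΔPV/(8.314T), with pressure drop in pascals, headspace in cubic metres and temperature in kelvin.
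6. Biodegradation is 100 × (test uptake − blank uptake)/theoretical oxygen demand. If a formula is uncertain, I will substitute measured chemical oxygen demand.
7. I need the reference at 60% within 14 days, blanks at most 150 mg O₂/L, replicate relative standard deviation at most 20%, and final pH 6.0–8.5. High blanks mean reducing the loading.

Then I will rank by oxygen. A shortfall of around 10–20 points against DOC is ordinary biomass formation. A much larger one, with oxygen below 60%, means I should test the suspect monomers and analyse residues.

I cannot just discount the existing figures, because the evidence is too thin for a correction factor. My recommendation must also say that this procedure is not standardized and cannot prove that every constituent degrades.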